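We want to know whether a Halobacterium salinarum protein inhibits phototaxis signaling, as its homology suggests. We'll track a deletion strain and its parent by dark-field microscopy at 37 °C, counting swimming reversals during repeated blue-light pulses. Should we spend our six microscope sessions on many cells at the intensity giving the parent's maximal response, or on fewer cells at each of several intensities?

Your first option tests a possibly unrestrained pathway only at full input, using an output that requires going back and forth. In such systems, the rate of alternation can rise with input and then collapse, probably because excessive signal prevents switching. An overactive mutant then passes for an inactive one.

Here the deletion may remove the restraint, and bright pulses supply the drive. If reversals became rare, you would conclude that the protein is needed to transmit the signal, and counting more cells would only make you more confident of it. I can't say that Halobacterium behaves this way, but a single intensity cannot tell you.

Take the second option, because losing an inhibitor may raise switching under weak stimulation and suppress it under strong stimulation. Go from no blue light to the parent's plateau, with close steps around half that intensity, and include a CheA kinase null. Look for a mutant curve that starts above the parent's and drops below it. If you find one, weaken signaling in the mutant, for example by partly lowering CheA expression, and repeat the bright pulses. Excess signal predicts that reversals return, whereas insufficient signal predicts no recovery.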